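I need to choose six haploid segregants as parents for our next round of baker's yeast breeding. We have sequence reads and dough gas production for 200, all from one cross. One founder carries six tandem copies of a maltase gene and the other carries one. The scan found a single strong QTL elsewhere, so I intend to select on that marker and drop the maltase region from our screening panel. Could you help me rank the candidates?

Before ranking, establish whether maltase dosage belongs in the score. Tandem arrays can lose or gain units while their surrounding markers stay put. A useful effect could therefore be missing from your scan, and selecting on those markers would not guarantee the copies either.

First, calculate copies for all 200 as mean deduplicated depth over one repeat unit divided by single-copy flanking depth, preferably from the cultures tested in dough. Plot these by founder haplotype. If they match the founders' counts, the scan has fairly tested the average effect.

Next, regress gas production on copies separately for each allele at the strong QTL, with confidence intervals. The slope alongside the favorable allele governs your choice, so check that this group includes both high and low counts. Treat counts as categories to find any plateau, and repeat among carriers of the six-copy founder's haplotype to distinguish dosage from linked variants.

If dosage helps, rank by predicted gas production from QTL allele and measured copies. Confirm the benefit against an otherwise identical single-copy clone, and recount your six before mating. Drop maltase only if a worthwhile gain is excluded.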